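# Animals that take drug but discriminate late change acquisition comparisons

In drug self-administration experiments, who counts as having acquired depends on when lever preference is scored. Among adolescent rats pressing for intravenous nicotine, some take considerable drug without reliably preferring the active lever when each infusion costs one or two presses. They then discriminate during demand testing, when the press requirement rises daily. Spontaneously hypertensive rats meet acquisition criteria less often than Wistar rats at low requirements, but counting late discriminators narrows that gap until it is no longer clear. Dropping every early failure therefore shapes the strain comparison and restricts demand estimates to early discriminators.

One possible reason is that indiscriminate pressing earns enough drug while infusions are cheap. Alternatively, extra sessions may simply provide more practice and more chances to pass.

The later count is not necessarily the truer one. Retesting only failures can raise the pass count but never lower it, and a gap that loses significance may not have closed. With all animals included, the hypertensive rats also press the active lever less and take less nicotine at low requirements, differences that involve no classification. Treat the two counts as answers to different questions: who acquires early, and who qualifies given further testing.

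The following approach is workable with 30 μg/kg infusions, 23-hour sessions and about two weeks at low requirements before daily escalation.

- Score acquisition over the latest three consecutive sessions. Require an average active-to-inactive press ratio of at least 2:1, and mean infusions above the upper 95% confidence limit of the saline control mean for those sessions.
- Advance animals that pass, along with those that have substantial intake and fail only discrimination.
- Count the latter as late acquirers if they reach 2:1 during escalation, and include their demand data.

No cutoff for substantial intake or scoring window during escalation is established, so choose both beforehand. The saline limit is a starting point for the cutoff, to adjust for your preparation.

To see whether this matters in your experiment, calculate the between-group gap in percentage acquiring twice, counting late discriminators first as failures and then as acquirers. An unchanged gap means the rule does not affect that comparison.

Whether the pattern extends to other drugs, doses, strains, adults or short sessions isn't established. Early classification alone is fine when the question is who acquires early, or when failing animals take only saline-level amounts and so would not advance anyway. Otherwise, keep high-intake non-discriminators through escalation, and report both counts alongside intake for all animals.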